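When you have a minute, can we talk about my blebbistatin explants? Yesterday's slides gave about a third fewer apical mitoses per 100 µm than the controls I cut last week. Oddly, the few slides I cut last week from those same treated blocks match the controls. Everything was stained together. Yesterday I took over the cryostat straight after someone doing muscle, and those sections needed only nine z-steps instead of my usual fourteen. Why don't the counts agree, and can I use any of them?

Yesterday's sections are almost certainly thinner, probably because the cryostat was still on the muscle setting. Nine steps instead of fourteen is 64% of your usual depth, which matches a third fewer mitoses, since a thinner section catches fewer cells per 100 µm of surface. The treated slides cut last week are your fair comparison, and so far they show no blebbistatin effect.

You can use much of this, in the following order:

1. Confirm the thickness. Ask the previous user what they set, and check in the image metadata that your z-step size was unchanged.
2. Keep last week's treated and control counts. With only a few treated slides, a modest effect could still be hiding, and your n is the number of explants.
3. Recount both batches as mitoses per total nuclei in the same stretch of epithelium. This largely cancels thickness. Alternatively, count equal-depth substacks, scoring only nuclei whose centres fall inside. Avoid simply multiplying by 14/9, because cut nuclei inflate counts proportionally more in thin sections.
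4. If tissue remains, recut treated and control blocks in one session and count them blind. That is the version I'd put in a figure.

If the two treated batches agree after recounting, the discrepancy is explained. If they don't, check whether yesterday's sections came from nearer the explant edge.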